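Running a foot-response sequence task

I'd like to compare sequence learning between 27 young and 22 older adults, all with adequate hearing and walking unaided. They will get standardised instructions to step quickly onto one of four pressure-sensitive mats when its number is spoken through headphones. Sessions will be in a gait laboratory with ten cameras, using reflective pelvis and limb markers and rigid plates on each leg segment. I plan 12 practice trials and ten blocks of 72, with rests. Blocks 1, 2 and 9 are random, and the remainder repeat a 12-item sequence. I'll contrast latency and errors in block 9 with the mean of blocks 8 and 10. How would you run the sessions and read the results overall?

Keep the mat layout, starting stance, headphone volume, cue timing and rests consistent, and don't mention the sequence. Fit the markers before practice so that people get used to them. Match the random blocks to the sequence for mat frequency and immediate repeats, time responses from cue onset to mat contact, and ask about sequence awareness only at the end.

The cameras and leg plates might make people step a little more carefully. However, the equipment and instructions are the same in blocks 8, 9 and 10, so general caution largely cancels in your contrast, even if older adults show more of it. To create a false learning effect, caution would have to rise specifically in block 9, and nothing about the setting changes then. The markers are light, and participants will have made over 500 steps by that point, so the setup can stay as planned.

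For each person, subtract the mean of the median correct latencies in blocks 8 and 10 from that in block 9, and do likewise for error rates. Using both flanking blocks balances gradual practice and fatigue. Compare these scores between groups with confidence intervals, and also express the latency cost proportionally, since older adults will probably be slower overall.

Read slowing in block 9, with steady or increased errors and recovery in block 10, as sequence-specific learning. The group difference in that cost is your measure of the age effect.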